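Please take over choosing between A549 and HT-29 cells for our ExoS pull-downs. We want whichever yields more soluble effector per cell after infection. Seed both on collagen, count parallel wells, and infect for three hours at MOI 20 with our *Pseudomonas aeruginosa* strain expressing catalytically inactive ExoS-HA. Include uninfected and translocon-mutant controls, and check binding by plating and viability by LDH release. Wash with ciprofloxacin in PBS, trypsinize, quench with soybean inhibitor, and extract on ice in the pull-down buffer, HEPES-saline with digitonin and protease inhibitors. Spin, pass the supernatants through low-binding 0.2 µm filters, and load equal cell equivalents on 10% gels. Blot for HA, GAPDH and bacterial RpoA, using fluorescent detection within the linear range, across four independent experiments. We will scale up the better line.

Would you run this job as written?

Two cell lines can differ in much besides how readily they are injected, so I considered which differences could distort your choice. Digitonin permeabilization depends on membrane cholesterol, and ExoS associates with host membranes, so A549 and HT-29 may release different fractions of their effector. That would undermine a comparison of total translocation. Here, though, you want soluble material in the actual pull-down buffer, and better extraction is a legitimate reason for a line to win. The same applies to differences in bacterial binding.

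Normalization could mislead if HA were divided by GAPDH or total protein, since neither need be equal per cell in these lines. You are instead loading equal cell equivalents from parallel counts, which also set the MOI. GAPDH can simply show consistent extraction within each line, and linear fluorescent detection makes the HA signals comparable. Unequal cell loss is possible, but inactive ExoS, a short infection and collagen all limit it, while LDH release would flag substantial damage.

Effector from outside the host cytosol is another concern, particularly if one line binds more bacteria. Washing and trypsin remove exposed protein, digitonin largely spares bacteria, and spinning and filtration remove intact organisms. RpoA would reveal bacterial lysis, while the translocon mutant shows how much signal appears without injection. Ciprofloxacin does not directly attack the cell wall, so a brief wash should release little bacterial content. Trypsin carryover could digest the extracted effector, but soybean inhibitor, protease inhibitors and cold extraction cover that. Any small loss on low-binding filters should be similar for both lines, and a 10% gel suits a protein of roughly 50 kDa.

I would run the job as written and scale up the line giving more soluble ExoS-HA per cell. I am fairly confident that the risk of a misleading choice is low, because the assay measures the same material you will use in the pull-downs.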